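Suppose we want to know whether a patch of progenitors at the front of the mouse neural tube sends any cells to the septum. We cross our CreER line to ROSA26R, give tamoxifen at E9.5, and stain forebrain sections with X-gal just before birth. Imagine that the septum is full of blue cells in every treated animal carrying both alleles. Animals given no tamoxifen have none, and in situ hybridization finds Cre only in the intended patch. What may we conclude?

A blue cell records recombination in itself or an ancestor, whereas an unstained cell may still belong to the lineage. That matters when you claim a region receives nothing. You would then examine Cre timing and efficiency first, test how fully ROSA26R labels your neurons, since labs differ on this, and compare a neuronal reporter. But today's claim rests on cells that did stain, and our controls exclude leaky and misplaced Cre activity. ROSA26R alone is enough, so we conclude that these progenitors supply the septum.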